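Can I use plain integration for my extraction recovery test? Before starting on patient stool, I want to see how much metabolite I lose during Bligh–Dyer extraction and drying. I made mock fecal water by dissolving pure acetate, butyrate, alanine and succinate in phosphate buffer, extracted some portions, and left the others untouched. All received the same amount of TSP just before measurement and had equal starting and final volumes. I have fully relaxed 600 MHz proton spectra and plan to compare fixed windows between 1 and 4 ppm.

Yes, plain integration is right for these samples.

Window integrals become misleading when a broad signal lies beneath the peaks, because its mean height times the window width gets counted as metabolite. Real stool extracts can have such a signal between 1 and 5 ppm despite a crisp TSP line, most likely because large molecules survive the preparation. Your mixture contains only pure small compounds and buffer, so there are no large molecules to survive. Filtering would just add another opportunity for loss.

Phase the spectra, apply your normal baseline correction, and integrate the same resolved peaks in every tube. Divide each area by that tube's TSP area. Percent recovery is then 100 times the extracted ratio divided by the untouched ratio. A reproducible shortfall can be read as real loss during partitioning, transfer or drying, although recovery from stool itself may differ.

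When you reach the patient samples, overlay their spectra at one scale. If the baselines spread apart, ultrafilter at 3 kDa, or subtract a running minimum whose width you have matched to ultrafiltered aliquots.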